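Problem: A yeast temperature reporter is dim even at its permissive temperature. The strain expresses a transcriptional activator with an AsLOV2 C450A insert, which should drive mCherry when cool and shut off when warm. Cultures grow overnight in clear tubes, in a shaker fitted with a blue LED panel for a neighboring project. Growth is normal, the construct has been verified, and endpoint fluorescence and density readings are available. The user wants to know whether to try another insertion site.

Repeat the experiment in darkness before recloning. C450A prevents the flavin photoadduct, so the panel is easy to dismiss. However, hours of modest blue light can still switch the domain, probably through flavin photoreduction. A dark-active hybrid is then already off before it is warmed. Expect roughly tenfold repression or more in *E. coli*, even with shaking. The effect is not established in yeast, so check it as follows.

1. Measure irradiance at the tubes and multiply W/m² by seconds of exposure to obtain J/m². About 6 W/m² for 16 hours, or 350 kJ/m², can suffice. The threshold is unknown, so smaller doses may also matter.
2. Grow matched cultures cool and dark, cool and illuminated, and warm and dark, all for the usual duration. Use temperatures your yeast tolerates, and shield tubes without restricting air exchange.
3. In each condition, include the activator without its insert to reveal nonspecific effects, and a strain without the activator to define background.
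4. Measure the temperature of the liquid, since a few degrees of lamp heating can imitate a light response.
5. Divide fluorescence by culture density. Calculate fold repression as the cool, dark value divided by each treated value.
6. Compare the strains. If illumination sends the hybrid toward background at an unchanged temperature while the insert-free activator stays high, light explains the dim cultures. If the hybrid is also dim when cool and dark, investigate its expression and insertion site.

Keep all subsequent temperature incubations dark. A few minutes of room light just before reading should matter little. If illumination is unavoidable, adding G528A/N538E may weaken the light response, but test that variant over several exposure times, including your full schedule, and confirm that it still responds to heat.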